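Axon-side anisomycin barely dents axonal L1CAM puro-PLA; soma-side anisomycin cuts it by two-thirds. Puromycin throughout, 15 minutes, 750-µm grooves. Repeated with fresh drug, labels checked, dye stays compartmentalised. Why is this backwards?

Most likely the labelled L1CAM is made in the soma and then enters the axon. With puromycin everywhere, somatic products are tagged too, and fast transport at 1 to 2 µm/s covers 750 µm in about 6 to 13 minutes. Cell bodies make so much protein that a small exported fraction can matter. The timing is tight for a protein needing ER and Golgi transit, and the route is uncertain, so test it directly.

1. In sister chips, give puromycin to only the soma side or only the axon side, keeping the untreated side 50 µl or so fuller. Distal puncta above background after soma-only labelling show crossover. If transport is responsible, a 5, 10 and 15 minute series should show them appearing near the grooves first.
2. Check that anisomycin works in the axons, since incomplete inhibition could hide a local contribution. A 30 minute pretreatment at 40 µM, continued during an axon-only pulse, should largely abolish total anti-puromycin staining. If it doesn't, lengthen the pretreatment and check for dilution by flow.
3. Measure background with no puromycin and with anisomycin on both sides, because the remaining third may not be local synthesis.

If soma-only labelling gives nothing distally, somatic inhibition may instead be cutting off a factor that axonal translation needs. Freshly severed axons and L1CAM smFISH would be my fallback. For future local synthesis measurements, use a 5 minute axon-only pulse, fix immediately and confirm that the cell bodies stay dark.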